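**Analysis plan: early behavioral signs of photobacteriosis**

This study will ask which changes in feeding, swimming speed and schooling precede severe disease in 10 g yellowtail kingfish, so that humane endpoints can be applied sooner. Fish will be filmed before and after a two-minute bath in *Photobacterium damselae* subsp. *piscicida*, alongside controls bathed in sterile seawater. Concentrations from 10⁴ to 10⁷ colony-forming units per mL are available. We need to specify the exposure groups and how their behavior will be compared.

**Basis of the design.** The analysis requires enough diseased fish to link early signs with later outcomes. A plain two-minute bath kills some kingfish of this size, but leaves survival relatively high, without a consistent dose response over the proposed range. The bacterium penetrates skin and mucus poorly. Treating those concentrations as grades of disease would therefore mislead us, and much of the footage would show survivors. A small tail cut before the bath makes mortality depend on dose.

**Exposure.** Subject to ethical approval, each fish will be anesthetized, receive one 1–2 mm scalpel cut on the tail, and be immersed for two minutes. We will first titrate the bath in cut, unvaccinated fish from the study cohort and select a concentration that supplies enough cases. Existing humane endpoints will apply throughout.

**Controls.** Sterile-bath fish will receive the same anesthesia and cut and will occupy separate tanks. This will keep responses to handling or a sore tail from being counted as signs of infection.

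**Alternative route.** If wounding is not permitted, we will use intraperitoneal injection, which also produces dose-dependent mortality. We will titrate it separately, since agreement between tanks can be poor at low doses, and give controls a sterile injection. Both routes bypass the skin, so the report will state the route to which its findings apply.

**Comparisons.** Observers unaware of treatment will score behavior against each tank's baseline. Disease will be confirmed by culture. For each sign, we will estimate how often and how early it precedes the existing endpoint, and how often it appears in survivors and controls, accounting for grouping by tank.

The main recordings will begin once titration in cut fish has fixed the concentration.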